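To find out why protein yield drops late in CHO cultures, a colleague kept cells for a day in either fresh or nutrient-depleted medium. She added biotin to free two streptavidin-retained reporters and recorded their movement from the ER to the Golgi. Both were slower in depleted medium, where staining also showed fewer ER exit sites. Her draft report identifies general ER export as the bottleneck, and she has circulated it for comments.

The conclusion is premature, because the reporters share one way of being fooled. Depleted cells might take up biotin or unhook cargo slowly, delaying both without any transport defect. The staining cannot settle this, since exit-site counts can fall even as transport recovers.

She should add a cargo held by mutant FKBP aggregation, dissolve the aggregates with 50 µM SLF ligand in the corresponding medium, and obtain arrival half-times using a Golgi marker. She should also follow a protein that is never held back. ERGIC-53 tagged at its own locus provides a proxy through the initial brightening rate of newly formed peripheral puncta.

Each assay needs fresh-medium controls and both 2-hour and 24-hour depletion. Long starvation can leave a biotin-released reporter slow when both alternatives look normal, though she must establish what CHO cells do. Only agreement across all three supports general slowing.

If her original reporters alone lag, she could put one cargo into both release systems. This check is untested, but a delay that follows the biotin system would suggest an artefact.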